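Groups can be ranked wrongly whenever a measurement rewards an incidental characteristic along with the one under study.

Consider the correlation between two proteins in a super-resolution image. If one is scarce, patchy labelling and few photons probably drag the coefficient toward zero. Cells that make more of it can then appear to position it differently, when it is only easier to see.

Or consider a game that measures teamwork by near-simultaneous button presses. People reacting at top speed have similar response times anyway, so hasty pairs look well attuned. Abundance and haste work by different mechanisms, but each earns points under another name.

Now try this exercise.

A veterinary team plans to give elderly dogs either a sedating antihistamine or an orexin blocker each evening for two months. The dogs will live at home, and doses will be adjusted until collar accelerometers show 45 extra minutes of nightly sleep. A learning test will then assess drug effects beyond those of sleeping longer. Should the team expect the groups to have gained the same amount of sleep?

The solution starts from the fact that the groups are equalised on a stand-in, which their treatments could raise in more than one way. Equal totals can then hide unequal shares of the real thing. A collar registers lack of movement, so drowsy lying about can add to its total as abundance adds to correlation, or haste to wins. The antihistamine dogs may well gain less true sleep. If they also learned less, the team would be wrong to say that sleep length could not be responsible.

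For dogs this is only a prediction. Its basis is limited mouse evidence that piezoelectric cages overreport sleep particularly under the antihistamine doxepin, probably by mistaking quiet wakefulness for it. Matching such readings does not ensure matching duration. The team should record EEG/EMG alongside the collars in some dogs, under placebo and each drug at the intended dose and hour. They should compare total and NREM sleep directly, and revise the doses if needed. Without a confirmed match, their report must list longer sleep among the possible explanations.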